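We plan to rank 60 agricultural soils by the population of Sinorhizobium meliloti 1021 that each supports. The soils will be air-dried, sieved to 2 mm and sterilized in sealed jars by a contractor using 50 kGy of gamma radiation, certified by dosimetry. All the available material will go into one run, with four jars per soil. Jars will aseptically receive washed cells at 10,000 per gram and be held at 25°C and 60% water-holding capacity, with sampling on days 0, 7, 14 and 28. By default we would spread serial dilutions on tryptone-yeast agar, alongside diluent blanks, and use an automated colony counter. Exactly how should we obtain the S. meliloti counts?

Your counter will register any colony that grows on tryptone-yeast agar, so the default method measures S. meliloti only if nothing else in the jars is culturable. Sealed jars and aseptic handling make introduced contaminants a modest concern, and the blanks cover the diluent. Soil particles should matter little at the dilutions needed once the inoculum grows.

Survivors of irradiation are harder to dismiss. A dose of 50 kGy often sterilizes soil, but dosimetry certifies only the dose delivered. Drying increases radiation resistance, and across 60 soils some highly resistant bacteria may persist. After rewetting, even a few cells would have 28 days to multiply on nutrients released from the killed biomass, potentially rivalling your inoculum. Day 0 plates and diluent blanks would look normal, while later counts would be inflated in particular soils, possibly in all four jars. That would distort the ranking, with no material left for a repeat.

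Fortunately, strain 1021 is chromosomally resistant to streptomycin, so excluding most such survivors from the count costs very little. Selection would not stop them competing in the jar, however, so it is also worth knowing which soils harbour them.

The risk of counting regrown natives is too real to rely on plain agar, so count on tryptone-yeast agar containing its usual calcium chloride plus streptomycin at 200 µg/ml. At each sampling, shake 1 g of soil in 9 ml of sterile saline for a fixed time, and spread 100 µl of tenfold dilutions in duplicate, including the initial suspension on day 0. Incubate at 28 to 30°C for three to four days, count plates with 30 to 300 colonies, and report CFU per gram of dry soil. Before inoculating, set aside a few grams of each soil to incubate moist and uninoculated, then plate these on day 28 with and without streptomycin to flag any soil whose rank is compromised by regrowth.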